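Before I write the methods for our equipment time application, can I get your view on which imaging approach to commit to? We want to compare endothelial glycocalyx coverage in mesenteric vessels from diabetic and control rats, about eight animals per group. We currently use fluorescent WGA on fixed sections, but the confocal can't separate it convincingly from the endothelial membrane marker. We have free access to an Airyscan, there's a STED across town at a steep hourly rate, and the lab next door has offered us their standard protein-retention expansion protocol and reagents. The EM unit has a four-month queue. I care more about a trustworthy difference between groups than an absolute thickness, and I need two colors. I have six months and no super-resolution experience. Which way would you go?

I'd commit to STED, with Airyscan for screening and coverage measurements. Standard expansion can lose WGA, which has few lysines to anchor it, and unequal loss between groups could masquerade as a diabetic effect.

- Pilot two rats per group first. Try WGA with STAR 635P and the membrane marker with Alexa Fluor 594, using 775 nm depletion. Even STED may not fully separate a collapsed glycocalyx.
- Standardize perfusion fixation with minimal preflushing, and include an enzyme-stripped control, since WGA also labels membranes.
- Stain both groups together, measure about ten vessels per rat blind, and treat each rat as one replicate.

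If Airyscan matches STED in the pilot, use it for the full cohort. If you try expansion, use biotinylated WGA and acrylamide-modified streptavidin before gelation, then a biotin-coupled dye after digestion. Retention varies between labs, so check it in both groups first. Join the EM queue now as a fallback, reserving tissue perfused with lanthanum or Alcian blue.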